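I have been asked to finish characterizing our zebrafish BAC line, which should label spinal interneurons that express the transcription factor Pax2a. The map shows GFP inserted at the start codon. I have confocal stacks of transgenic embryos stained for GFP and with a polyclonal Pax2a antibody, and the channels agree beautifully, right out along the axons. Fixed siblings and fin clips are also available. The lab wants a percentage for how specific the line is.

A transcription factor has no obvious business in axons. The construct may have kept some in-frame Pax2a codons, giving a GFP fusion that the antibody binds. Then even wrongly labeled neurons would be double-positive, and my percentage would mean nothing.

I will first compare single planes with stained nontransgenic siblings, raising the gain to find faint native nuclei. Next I will amplify fin-clip DNA from the 5′ untranslated region into GFP, sequence and translate the product, and compare any retained residues with the immunogen. If there is a fusion, I will express it in cultured cells and stain them, with plain GFP as a control.

If the antibody follows the fusion, I must drop the overlap. The lab wants an answer about individual cells, so I would use an antibody against a part of Pax2a missing from the fusion, or an in situ probe against RNA missing from the transgene transcript. The share of GFP cells positive by that readout is the percentage I can report.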